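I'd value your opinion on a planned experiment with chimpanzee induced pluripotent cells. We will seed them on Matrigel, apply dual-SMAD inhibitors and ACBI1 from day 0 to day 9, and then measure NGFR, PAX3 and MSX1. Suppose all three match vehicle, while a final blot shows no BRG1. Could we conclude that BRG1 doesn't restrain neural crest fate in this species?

Your depletion starts no earlier than the decision it is meant to disturb. In that arrangement, cells can commit while the target, or the chromatin state it supports, is still present, and an endpoint blot says nothing about those hours.

This is probably why human embryonic stem cells show no rise in those markers on your schedule, although they do when ACBI1 precedes induction by a day. I suspect the same of chimpanzee cells, in which case you would be reporting a scheduling effect as a species difference.

Before drawing that conclusion, run an arm given 0.5 µM ACBI1 from day −1 onwards. Establish at induction that BRG1 has disappeared and OCT4 and NANOG have not. If crest emerges, map the window afresh: stagger the start over days 0 to 3 with the end fixed, then stagger washout over those days with the start fixed at day −1.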